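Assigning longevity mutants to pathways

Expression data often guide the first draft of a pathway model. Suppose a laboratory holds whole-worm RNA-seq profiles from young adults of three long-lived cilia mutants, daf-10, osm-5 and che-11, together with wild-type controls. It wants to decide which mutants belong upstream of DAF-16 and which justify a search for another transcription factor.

Sorting by sod-3 and mtl-1 induction would misplace daf-10, whose longevity needs DAF-16 but whose signature is mostly reduced expression of repressed targets. For each mutant, test rising and falling genes separately against several DAF-16 target lists by hypergeometric test. Chance overlap equals changed genes times listed targets, divided by measured genes. Enrichment among falling genes alone keeps DAF-16 a candidate, although cilia mutants differ considerably. Retain genes shared with DAF-12 or pathogen responses, and assign pathways after measuring expression and lifespan in daf-16 and daf-12 null backgrounds.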